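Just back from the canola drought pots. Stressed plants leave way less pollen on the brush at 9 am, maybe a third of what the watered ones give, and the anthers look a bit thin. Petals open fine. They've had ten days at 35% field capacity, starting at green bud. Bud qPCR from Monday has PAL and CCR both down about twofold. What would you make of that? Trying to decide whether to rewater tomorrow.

Most likely the drought has disrupted pollen development, so the anthers contain fewer good grains. Ten days from green bud would catch the sensitive meiotic and microspore stages, and thin anthers fit. Delayed or incomplete opening is the other candidate. Lower PAL and CCR could mean weaker endothecium lignification, but a twofold drop in whole buds could just reflect general stress or different bud stages.

I'd rewater tomorrow, after sampling. Take buds just about to open from about five plants per treatment, crush each bud's six anthers in a fixed volume, and count grains on a haemocytometer. Alexander stain intact anthers from a second bud, and inspect open flowers with a lens at 9 am and noon.

Low counts or aborted grains mean a production problem. Normal counts with shedding that catches up by noon mean a delay. If full anthers stay shut, check the endothecium with phloroglucinol and lignin autofluorescence, since the stain mainly detects coniferaldehyde residues and can be weak even in lignified walls. Fix some buds in FAA and freeze size-matched anthers beforehand, so you can still do sections and qPCR.

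Tie a thread above the newest open flower when you water, then follow pollen and pod set, keeping a few pots dry for comparison if you can spare them. Expect poor pollen for another week or so, since buds that are already damaged still have to open.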